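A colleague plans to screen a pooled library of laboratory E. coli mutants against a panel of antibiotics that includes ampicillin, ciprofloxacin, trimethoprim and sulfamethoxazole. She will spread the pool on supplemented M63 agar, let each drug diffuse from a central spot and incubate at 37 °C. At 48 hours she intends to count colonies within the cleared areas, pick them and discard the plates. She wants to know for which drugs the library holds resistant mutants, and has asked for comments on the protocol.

The schedule suits three of these four drugs. With ampicillin, ciprofloxacin and even trimethoprim, experience on this medium is that colonies appear within 48 hours or are still absent after a week. Sulfamethoxazole is different. Resistant mutants, including deletions, are slow to appear inside its zone, so she could discard plates carrying the very mutants she wants. An empty zone on day two would leave her question unanswered.

I would revise the protocol as follows.

1. Prepare parent-only plates along with the library plates, using the same agar, drug dose and spot position. Keep lawn density consistent too, in case it influences timing.
2. Score and pick the ampicillin, ciprofloxacin and trimethoprim plates at 48 hours.
3. Leave all the sulfamethoxazole plates, including the parent-only ones, at 37 °C until day seven. Keep them in a humid box so that the agar does not dry out. This is the change that matters most.
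4. On day seven, count colonies inside the library zones and compare them with the parent-only zones, which show how much growth occurs without the library's mutations.
5. Purify candidates on drug-free agar with ordinary incubation. They grow at normal speed there, so vigorous streaks are no reason to shorten the next step.
6. Retest candidates beside the parent in the same diffusion assay, again for seven days.

The mutants may be partly inhibited throughout, or they may stall until the inhibition weakens. Waiting helps in either case. The week is a working practice that recovers mutants, and it was not derived from a direct comparison with earlier scoring, so I cannot tell her how many hits it will add or the shortest wait that would do.

She should book the five extra days, and write "no resistance detected" for sulfamethoxazole only if its zones are still empty on day seven.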